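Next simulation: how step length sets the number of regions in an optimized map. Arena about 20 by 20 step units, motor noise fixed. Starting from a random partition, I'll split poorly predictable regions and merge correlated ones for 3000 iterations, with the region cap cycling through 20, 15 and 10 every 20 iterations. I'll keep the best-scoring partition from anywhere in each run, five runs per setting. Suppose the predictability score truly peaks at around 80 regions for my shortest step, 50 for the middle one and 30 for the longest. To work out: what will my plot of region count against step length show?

I want the plot to trace the true optima of 80, 50 and 30 regions, so I first need to check whether the search can reach them. My most generous cap is 20, which is below all three. Assuming the score rises towards its peak, every setting will favour more regions throughout the permitted range. Splitting will push the count up to the cap, the phases at 15 and 10 will force merges, and the count will climb again when the cap returns to 20.

Could keeping the best partition from anywhere in the run rescue this? It only selects among partitions I actually visit, so it will generally pick one from a phase capped at 20. Even if I scored partitions just after splitting and before enforcing the cap, the overshoot would reflect my splitting rule. A random starting partition might exceed the cap, but its count would just reflect my initialization. Running for 3000 iterations improves the boundaries without lifting the ceiling.

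For the cap to be harmless, the optima would have to lie below about 20. Here the nearest is one and a half times that and the farthest is four times that, so the constraint binds at every step length. The runs may even agree closely, which would make the artefact look convincing.

My plot will therefore be essentially flat at 20 regions, perhaps with an occasional run just below, and it will hide the real decline with step length. To recover that decline, I should raise the caps well above the largest optimum, for example cycling through 160, 120 and 100, provided the spatial grid and sampling support regions that small. I would then check that the winning counts sit clear of the caps and stay put when I raise them further.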